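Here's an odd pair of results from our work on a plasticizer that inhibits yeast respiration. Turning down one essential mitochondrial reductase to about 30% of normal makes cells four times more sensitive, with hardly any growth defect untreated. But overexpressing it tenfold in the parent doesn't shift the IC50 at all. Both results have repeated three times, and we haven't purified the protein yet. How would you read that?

The reductase could be a target or just support the process being hit. Knockdown is often the more sensitive test, so the unchanged IC50 doesn't settle it. If the parent has more than it needs, adding extra may do nothing. At 30%, there is enough for untreated growth but little reserve under stress. If it supplies something like Fe-S clusters, heme or coenzyme Q, the real target could be a respiratory complex that depends on that supply.

A direct target can also fail to give resistance when overexpressed. The extra protein may be inactive because import, cofactor loading or a partner is limiting. Alternatively, the compound may hit both the reductase and a second target at similar concentrations, so protecting one just exposes the other. The host can matter too, since rescue may only show when mitochondria are mildly weakened. If your parent has working HAP1, a regulator of respiratory genes, as W303 does, repeat the overexpression alongside Hap1-defective BY4741. It may not help with your compound, but it's a cheap test.

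I'd first check that tenfold expression means more mature protein and activity in isolated mitochondria. If a partner is likely to be limiting, co-overexpress it. Then add the compound while measuring oxygen consumption. Inhibition within a minute or two suggests a direct effect on the chain or membrane, while a decline over hours fits impaired cofactor synthesis. For a fast effect, compare NADH, succinate and ascorbate/TMPD as substrates to locate the block.

Alongside that, test the knockdown with antimycin A and an unrelated inhibitor such as cycloheximide, and try the plasticizer on another mild mitochondrial knockdown. Similar shifts would point to general fragility, whereas a response specific to this pairing would justify purifying the protein. Use a nonfermentable medium, and if you're repressing with doxycycline, include it in the controls.

With purified enzyme, look for inhibition at relevant concentrations, with and without 0.01% Triton X-100, since greasy compounds can inhibit by aggregating. If things remain ambiguous, select and sequence resistant mutants in an efflux-deficient background. For now, you can say that lowering the reductase sensitizes cells, but I wouldn't call it the target or rule it out.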